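Dear student,

What else leaves when you wash something away? Polyvinyl alcohol fibres can be loaded with peptides that help cells attach. Rinse out the curing acid with water, and the peptides leach from fibres that still look perfect. Soaking first in strong alkali retains them, though nobody knows why.

Or consider bacteria treated with EDTA to help a fluorescent protein reach their walls. Some species that ordinarily bind it stop doing so, perhaps because their outer coating, or a necessary metal ion, has gone. The chemistries differ, but each preparation costs a function while leaving the main structure standing.

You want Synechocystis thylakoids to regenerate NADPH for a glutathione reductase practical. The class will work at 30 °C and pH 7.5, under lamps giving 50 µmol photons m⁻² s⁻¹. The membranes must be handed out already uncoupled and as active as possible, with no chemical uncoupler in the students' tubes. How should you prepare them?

The natural route is to pull off F1 with EDTA, and such a wash threatens anything else lightly fastened to the surface. Think of the membranes as the fibres, and their phycobilisome antennae as the peptides. EDTA takes antennae and F1 together, so under your lamps the improvement would level out near 35%, and you might believe that was all uncoupling could offer.

The fibres are protected beforehand, but your repair comes afterwards. Purify phycobilisomes in advance in 0.8 M potassium phosphate. Give the membranes 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice into 10 mM MgCl₂. Add antennae at about 18 µg phycocyanin per 5 µg chlorophyll, allow 20 minutes in darkness, and pellet. Before the class, check for roughly twice the rate of unstripped membranes given the same antennae.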